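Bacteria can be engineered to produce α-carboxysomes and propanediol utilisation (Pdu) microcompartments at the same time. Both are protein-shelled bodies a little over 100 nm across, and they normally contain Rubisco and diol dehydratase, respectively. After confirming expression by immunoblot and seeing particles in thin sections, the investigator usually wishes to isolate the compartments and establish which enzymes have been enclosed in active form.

Divide the culture before lysis. Apply the standard carboxysome purification to one portion and the standard Pdu purification to the other, then assay both enzymes in each. A single isolation is insufficient because it may yield its own compartment's activity with no trace of the other, despite similar dimensions and shared shell proteins. An entire population can thus go unnoticed. Leave both protocols unaltered, as the selectivity is unexplained and a hybrid may not recover both types. Evidence extends only to this pair in one host, so check other hosts using single-operon controls.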